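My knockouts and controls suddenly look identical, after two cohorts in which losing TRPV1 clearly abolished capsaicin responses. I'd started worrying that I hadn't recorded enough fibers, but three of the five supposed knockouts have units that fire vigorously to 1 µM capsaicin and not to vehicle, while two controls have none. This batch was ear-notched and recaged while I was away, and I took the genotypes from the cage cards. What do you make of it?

The mice or cage cards were most likely mixed up during notching and recaging. Vigorous responses to 1 µM capsaicin, with none to vehicle, are strong evidence of functional TRPV1, and more fibers won't make those go away. The two silent controls may be your missing knockouts, although that evidence is weaker if you sampled only a few C fibers from each.

Regenotype the whole batch blind, with known wild-type, heterozygous, knockout and no-template controls. Use fresh biopsies or tissue left from the recorded animals, since the original notch tubes may share the error. Check notches, sexes and parents against the colony records too, because heterozygotes miscalled as knockouts would also respond.

If the responders really are knockouts, confirm with independent primers and repeat with fresh capsaicin and clean tubing, with and without a TRPV1 antagonist. If the line is conditional, check recombination in the ganglia.

The recordings remain usable wherever DNA establishes the genotype, provided you document the correction. Leave unverifiable animals out of the comparison, since assigning them by capsaicin response would be circular. Your earlier cohorts aren't undermined by this. Hold off breeding from this batch until it's sorted, and from now on freeze a tail piece from every mouse you record.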